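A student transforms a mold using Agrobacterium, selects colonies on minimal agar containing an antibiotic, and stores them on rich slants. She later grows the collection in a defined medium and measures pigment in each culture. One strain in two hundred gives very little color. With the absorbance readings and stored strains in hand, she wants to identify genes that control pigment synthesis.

Question 1. Does the selection prove that her strains can grow on minimal medium?

It does not. They shared the plate with bacteria and untransformed hyphae, which may have fed auxotrophs that the slants then preserved. That mechanism is unconfirmed, but she can test independent growth directly.

Question 2. Would it matter if only one strain in a thousand were auxotrophic?

It would, because a culture that cannot grow makes little pigment. Multiply that frequency by the chance of scoring, nearly one, and divide by the hit rate. This gives 0.001 × 1 / 0.005, or 20% of hits.

Question 3. What should she do before naming genes?

She should prepare bacteria-free, single-spore isolates and spot equal numbers of washed spores apart on rich, antibiotic-free minimal, and screening media. After a week, she should compare them with the parent. Those thriving only on rich medium need rescue tests with pooled, then individual, amino acids, vitamins and nucleobases. Restored biomass and pigment indicate a nutritional cause. Any gene assignment still needs complementation or independent deletion.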